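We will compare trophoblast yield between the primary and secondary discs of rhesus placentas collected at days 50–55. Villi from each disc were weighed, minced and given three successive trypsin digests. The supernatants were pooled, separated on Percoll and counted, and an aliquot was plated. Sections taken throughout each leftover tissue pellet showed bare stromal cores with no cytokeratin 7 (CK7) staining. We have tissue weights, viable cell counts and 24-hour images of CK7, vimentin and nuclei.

The analysis will treat each three-digest pool as the complete harvest from its disc.

Three rounds can badly understate yield when mild trypsin leaves most of the cytotrophoblasts on the villi, to be released in later rounds. Here the leftover cores had already lost their trophoblast covering. Further digestion would have had only stroma to release, so the counts can be used as collected.

1. Score 100–200 cells per field, with the scorer unaware of which disc they came from.
2. Calculate the trophoblast fraction as the number of CK7-positive, vimentin-negative cells divided by total nuclei.
3. Estimate yield per gram as viable cell count × trophoblast fraction / villous weight.
4. Take the log of the primary-to-secondary yield ratio for each placenta. The placenta is the unit of replication, because its discs and image fields are not independent.
5. Report the geometric mean ratio with its 95% confidence interval, and plot every pair.

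Yields will be described as estimates, since the fraction is measured only among cells that attached.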